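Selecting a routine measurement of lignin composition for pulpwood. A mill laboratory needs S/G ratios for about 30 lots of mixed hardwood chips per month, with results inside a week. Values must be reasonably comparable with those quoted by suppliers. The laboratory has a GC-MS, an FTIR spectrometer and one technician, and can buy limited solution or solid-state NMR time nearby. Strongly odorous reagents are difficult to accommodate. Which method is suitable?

Pyrolysis GC-MS is the best fit, provided the laboratory can buy a pyrolyser for its existing instrument. It needs no odorous reagents, and 30 lots in duplicate take roughly 60 instrument hours a month.

Mill a well-mixed composite of several hundred grams per lot, since sampling mixed chips is a major source of error. Finely grind and acetone-extract a portion, then pyrolyse about 0.2 to 0.5 mg at 500 °C onto a 5% phenyl column. Sum a fixed list of syringyl and guaiacyl products, and include a control wood in every batch.

S/G values depend on the method, so ask suppliers which they use and exchange 10 to 15 samples spanning the range to establish a conversion.

If a pyrolyser is unaffordable, or suppliers use nitrobenzene oxidation, that method works with the existing GC-MS. However, it takes more labour, uses a toxic reagent with a noticeable odour, and generally gives higher ratios. Thioacidolysis is excluded by the smell of ethanethiol, and purchased NMR time is best kept for occasional HSQC checks.

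Record FTIR spectra of every powder from the start. After about 100 lots, they may support a calibration for same-day screening.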